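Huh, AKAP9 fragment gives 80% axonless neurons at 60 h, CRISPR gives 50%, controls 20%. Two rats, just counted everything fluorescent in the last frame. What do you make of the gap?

My best bet is that the fragment makes some neurons sick, and you're scoring them as axonless. In adult rat DRG neurons, the Golgi-binding AKAP9 fragment reduces viability with prolonged expression, so keep it for readouts at about 24 to 36 hours and use CRISPR for 60. Dying cells can stay fluorescent, and a last frame can't distinguish one that never grew from one that lost its axon. I wouldn't read the gap as stronger AKAP9 inhibition yet.

These are the explanations I'd consider, likeliest first:

1. Toxicity inflates the 80%. Look for rounding, vacuoles and beaded axons, especially in the brightest cells. The healthy window isn't well defined, so check it in your cultures. A half to a quarter as much plasmid might extend it.

2. Incomplete knockout dilutes the 50%. Some fluorescent cells won't be null, and early growers may start before the protein is gone. If affected neurons all failed to grow, losing the protein in only about 40% would give your result. Cas9 delivered before plating can lower AKAP9 by 48 hours, so stain then and score the depleted cells separately.

3. The fragment does more than remove AKAP9 function, for example by sequestering its partners. Suspect this if healthy, dim expressers still do worse than confirmed knockouts.

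4. The gap is partly noise. Check that it appears in both rats and that you haven't counted transfected glia.

The quickest test is to rescore the movies you have, blind to condition. Follow each neuron from the first frame and classify it as died, alive but never grew, grew then retracted, or kept its axon. Fix the axon threshold beforehand, say twice the soma diameter. Report death and pre-existing axons separately, and if the fragment falls towards 50% among survivors, toxicity probably explains most of the gap, though survivors may also be weak expressers.

Next time, use a fluorescently marked Cas9 construct, add a fixable dead cell dye at 60 hours, then stain for βIII tubulin and AKAP9. Include fluorophore-only and non-targeting guide controls, and aim for 50 to 100 neurons per condition from each of at least three or four rats, treating the rat as the replicate.

If too much protein remains after CRISPR, try another guide, or culture for five to seven days and replate, so that axons have to start growing after depletion.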